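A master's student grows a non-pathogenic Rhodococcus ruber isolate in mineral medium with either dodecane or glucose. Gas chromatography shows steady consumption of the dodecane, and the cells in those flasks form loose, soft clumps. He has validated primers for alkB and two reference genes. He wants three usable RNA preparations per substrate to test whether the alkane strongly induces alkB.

**1. How should he extract the RNA?**

He should remove all liquid from about 10 mg of cells, add 100 µL of detergent-free lysozyme at 40 mg/mL, and hold the suspension at 37 °C for 60 minutes. Soft alkane clumps need no washing. Next come the lysis buffer and silica column of an RNA kit, then DNase. Controls without reverse transcriptase will reveal residual DNA.

**2. Why would harsher treatment serve him worse?**

Despite its mycolic acids, the envelope yields to enough lysozyme. Steel beads rarely give intact RNA, probably because they shear it. SDS offers no clear gain, and replacing the column with TRIzol generally spoils an otherwise dependable extraction.

**3. How many cultures does he need?**

The method has not been widely validated, so he should estimate his success rate, p, from pilot gels showing distinct 23S and 16S bands. With independent failures, four cultures provide at least three good preparations with probability p⁴ + 4p³(1 − p). At p = 0.9, that is about 95%, so four per substrate suffice.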